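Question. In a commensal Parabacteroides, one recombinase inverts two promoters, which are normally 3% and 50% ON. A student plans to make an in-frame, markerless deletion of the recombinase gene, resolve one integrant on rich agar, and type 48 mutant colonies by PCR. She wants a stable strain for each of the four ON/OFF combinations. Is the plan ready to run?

Model answer. Polar effects are the usual objection, but an in-frame, markerless deletion makes them unlikely.

The weakness is that she halts a reversible process and relies on chance for variety. Halting it preserves whatever state each cell already has, so rare states stay rare, and relatives tend to match.

If her promoters flip independently, two combinations each occur at 1.5%. Being 95% sure of finding a given one takes about 200 independent clones, and her 48 share an ancestor. She will probably end up with an incomplete set.

She should instead take one confirmed deletant and temporarily return the recombinase on a replicating plasmid. In one Bacteroides system this removes the visible bias, possibly through higher expression. That may not carry over to Parabacteroides, so she should grow the strain under selection and check by PCR, beside the parent and wild type, that both orientations of each promoter are well represented. If they are, she should passage several cultures without antibiotic, type the sensitive clones, and confirm that they have lost the plasmid. About 30 clones suffice for a combination present at 10%.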